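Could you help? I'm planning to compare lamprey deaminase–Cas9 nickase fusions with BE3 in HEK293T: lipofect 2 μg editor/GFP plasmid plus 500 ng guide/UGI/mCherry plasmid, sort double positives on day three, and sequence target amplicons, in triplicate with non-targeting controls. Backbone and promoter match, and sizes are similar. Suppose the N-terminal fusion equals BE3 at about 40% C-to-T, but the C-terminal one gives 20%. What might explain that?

Sorting deserves a look first, because double-positive cells will show more editing than the whole culture. However, BE3 passes through the same gate, and matched backbones, promoters and sizes should give similar delivery. To flatter the new editors, sorting would have to benefit them preferentially or push editing to a ceiling. Neither is suggested here, and the assay evidently resolves a twofold difference.

The fusion itself offers a more direct explanation. The deaminase must reach cytosines on the strand displaced by the guide, and the two Cas9 termini place it differently relative to that strand. Orientation also changes which end of the deaminase is tethered, potentially affecting folding, activity or protein stability. One qualification is that a shifted editing window could resemble lower activity if only one cytosine is scored, which the existing amplicon reads can settle.

The likeliest reading is that the N-terminal fusion really matches BE3 at these targets in transfected cells, while the C-terminal fusion is about half as effective because its attachment and linker give poorer access to the target cytosines. Plotting editing by protospacer position would distinguish a shifted window from an overall drop, a Cas9 western blot would check protein abundance, and a longer linker would test reach.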